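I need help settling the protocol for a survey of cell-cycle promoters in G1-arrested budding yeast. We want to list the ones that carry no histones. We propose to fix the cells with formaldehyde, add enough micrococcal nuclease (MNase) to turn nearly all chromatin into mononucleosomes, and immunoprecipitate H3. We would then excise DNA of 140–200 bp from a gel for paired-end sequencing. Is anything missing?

The gel cut stands out, especially after so complete a digestion. In fixed budding yeast, many seemingly vacant promoters give histone-associated fragments shorter than 140 bp when lightly digested. You would throw those away.

Omit the cut, and add an H3 pull-down from a very light digest, at least tenfold below your present dose. Sort the sequenced fragments into those under 140 bp and those of 140–200 bp, checking that your nucleosome peak sits just above the divide. Normalize each set to its own total so that the larger fragments cannot overwhelm the smaller. Then overlay the sets at transcription start sites for both doses.

For a 12 Mb genome, collect well over 17 million fragments in all and well over 90,000 short ones from the light digest. At those counts you would still miss half or more of callable positions. Strike from your list any promoter whose trough contains a short-fragment peak, which you should expect to fade at the higher dose.

The scientist replied, "What makes the pieces so short, and would the answer change the protocol?"

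That is unsettled. MNase may cut inside fragile nucleosomes, or the particles may already be small or partly unwrapped. The same protocol recovers the DNA in either case, so run it and report the peaks as histone-associated DNA.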